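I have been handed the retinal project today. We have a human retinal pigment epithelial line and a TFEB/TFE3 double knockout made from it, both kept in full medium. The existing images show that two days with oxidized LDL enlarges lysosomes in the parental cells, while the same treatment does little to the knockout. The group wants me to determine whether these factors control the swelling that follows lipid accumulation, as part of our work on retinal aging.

Lysosome size reflects both how much cargo arrives and what the cell does with it. Fibroblasts lacking these factors can accumulate less dextran even when fed, and may gain no detectable cholesterol from liposomes. If our knockout behaves similarly, its resistance could be failed delivery. That evidence is thin, other labs' results vary, and LDL may enter differently, so I need to check here.

1. I will run both lines through a dose and time grid with matched vehicle, going higher for the knockout. I need early samples because later content also reflects retention.

2. I will wash the cells and measure total cholesterol. My load is treated cholesterol per milligram of protein minus vehicle cholesterol per milligram of protein. I will also image labeled particles to confirm that they reach lysosomes. Scavenger receptor blots cannot tell me what got in.

3. Alongside, I will give a short pulse of dextran carrying a pH-insensitive dye. Shared imaging settings must leave parental cells unsaturated and knockouts above background.

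4. I will choose each line's concentration to give equal loads, ideally at three levels. This is the decisive step. I will adjust concentration before time, since swelling also depends on duration, check vehicle toxicity at every dose, and retain an equal-dose arm.

5. In the main run, I will remeasure load and fit area = genotype + load + genotype × load over the shared range. Coinciding curves would suggest delivery, while distinct curves would support a later role.

6. If loads never overlap, I will report the question as unresolved, then try another delivery route or load the cells before acutely depleting the factors.

7. I will look for nuclear translocation and target gene induction in parental cells, since their absence would weaken our claim. Rescue alone will not settle it, because it might simply restore uptake.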